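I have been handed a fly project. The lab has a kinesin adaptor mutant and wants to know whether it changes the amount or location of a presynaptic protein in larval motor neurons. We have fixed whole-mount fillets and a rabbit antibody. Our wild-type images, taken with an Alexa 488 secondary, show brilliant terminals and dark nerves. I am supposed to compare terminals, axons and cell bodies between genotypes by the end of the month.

Those dark nerves bother me. The protein presumably travels along them, yet our stain shows nothing there in healthy larvae, so it could never show a loss. Even a weakened transport system may fill the terminals over time. If I simply repeat the stain, I could get matching pictures from quite different animals.

I need to choose detection for the axons, which means amplifying. After the primary, I will start with this:

1. Wash five times, 30 minutes each, in PBS with 0.01% Tween-20.
2. Postfix in 4% paraformaldehyde for 20 minutes, rinse and reblock.
3. Add biotinylated anti-rabbit at 1:250 overnight at 4°C, then repeat the washes.
4. Premix avidin and biotinylated peroxidase (Vectastain Elite ABC), each 1:100 in azide-free block, for 20 minutes. Apply for 25 minutes.
5. Give at least four 5-minute washes.
6. Develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer.
7. Stop in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash repeatedly in it.
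8. Mount in antifade and take roughly 0.8 µm confocal sections through the neurons.

Wild type goes first. I will tune antibody dilution and development time until axons clearly exceed background without the reaction plateauing, then treat all genotypes identically. Parallel fillets get the Alexa secondary for the terminals, which I will score separately.

Background will rise too. Axonal signal must drop in larvae depleted of the target, and a no-primary sample will expose secondary binding or endogenous biotin and peroxidase.

Tyramide is nonlinear and blurs fine puncta, so I can report stronger or weaker staining, but no fold changes or vesicle counts. The support for this approach is narrow and qualitative, so I will compare both stains on our protein before relying on it.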